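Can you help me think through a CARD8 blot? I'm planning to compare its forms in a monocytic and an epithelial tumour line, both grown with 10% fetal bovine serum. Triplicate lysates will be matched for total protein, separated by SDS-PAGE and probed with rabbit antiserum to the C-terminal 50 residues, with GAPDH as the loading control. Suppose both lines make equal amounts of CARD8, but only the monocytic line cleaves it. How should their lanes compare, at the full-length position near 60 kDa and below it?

I start with where the epitope goes. CARD8 cleaves within its FIIND domain, and although the pieces stay associated, SDS separates them. This antiserum should see the full-length protein and a C-terminal piece of roughly 30 kDa.

Could an unrelated protein mimic that piece? It would need to be both the right size and largely confined to the monocytic line, and it would not explain a matching loss of full-length signal. I think that unlikely, and a knockdown would settle it.

I also wonder about serum albumin, which runs near 66 kDa and could distort the upper band or inflate the protein assay, but ordinary washing before lysis makes that minor. GAPDH, at about 36 kDa, is close enough to crowd the fragment if overexposed, so I would probe CARD8 first.

I expect a strong band near 60 kDa and no specific fragment in the epithelial lane. The monocytic lane should show a weaker 60 kDa band, absent if cleavage is complete, plus a band near 30 kDa. The N-terminal piece will be invisible, and GAPDH should be broadly similar.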